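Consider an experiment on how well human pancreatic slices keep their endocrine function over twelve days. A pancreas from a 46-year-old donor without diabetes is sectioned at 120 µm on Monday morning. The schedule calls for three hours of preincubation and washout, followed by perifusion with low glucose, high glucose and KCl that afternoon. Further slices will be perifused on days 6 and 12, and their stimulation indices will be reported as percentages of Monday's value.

The reference run falls on the day of cutting. Sectioning temporarily dampens glucose-stimulated secretion, and three hours of washing appears insufficient to reverse this, so every later percentage would be inflated. Move the reference to Tuesday, after about 24 hours at 30 °C on gas-permeable dishes that keep the tissue oxygenated. Wash and perifuse as planned, divide each fraction's insulin by mean basal insulin, and compare curve areas within this donor. Evidence for this interval is sparse, but running adjacent slices on both days will show whether waiting helps.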